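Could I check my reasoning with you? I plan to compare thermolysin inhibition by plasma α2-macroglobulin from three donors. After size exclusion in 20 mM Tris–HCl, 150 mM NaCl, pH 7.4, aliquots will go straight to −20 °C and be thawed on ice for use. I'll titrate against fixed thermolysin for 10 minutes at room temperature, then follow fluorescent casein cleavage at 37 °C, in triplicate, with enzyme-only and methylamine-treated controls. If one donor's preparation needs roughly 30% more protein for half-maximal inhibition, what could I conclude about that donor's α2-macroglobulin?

You could say that the thawed preparation is less active per milligram, but not yet that the donor's protein differs. What bothers me is freezing it purified at −20 °C with no cryoprotectant. Slow ice formation concentrates protein and salt, and the pH of Tris shifts on cooling. This large, conformationally poised tetramer can aggregate or lose its native form under those conditions, while still counting as protein in your assay.

Would that be enough? Inhibition is essentially stoichiometric, so needing 30% more protein corresponds to only about 23% less active material. All three preparations get frozen, but losses vary with concentration and from tube to tube, so I wouldn't trust them to cancel. Triplicates from one thaw share the damage, and methylamine only shows you the fully inactive state.

I'd assay fresh material kept at 4 °C, or snap-freeze with sucrose or glycerol, and check native PAGE and methylamine-released thiols. If the gap persists across independent preparations with equal native content, a donor difference becomes credible.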